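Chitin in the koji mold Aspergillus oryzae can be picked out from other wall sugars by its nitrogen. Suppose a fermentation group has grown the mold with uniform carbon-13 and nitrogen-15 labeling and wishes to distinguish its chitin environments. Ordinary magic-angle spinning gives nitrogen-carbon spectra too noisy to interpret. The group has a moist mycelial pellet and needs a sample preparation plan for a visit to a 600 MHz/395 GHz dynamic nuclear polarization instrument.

The visit depends above all on grinding the mycelium in the radical solution. A wet pellet looks porous enough to take up anything stirred into it, yet mixing can leave it wholly unenhanced, regardless of duration. The likely obstacle is the compact, partly hydrophobic wall. Grinding can raise its signal roughly 30-fold. Since averaging time varies as the inverse square of sensitivity, an hour's experiment could take more than a month without it.

1. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume.
2. Combine 50 µL with about 5 mg of washed, moist mycelium in a small mortar.
3. Grind thoroughly for 10–15 minutes by the clock. Neither a quick knead nor an extended soak replaces this step.
4. Transfer about 3 mg of the well-hydrated paste to a 3.2 mm sapphire rotor, and cool it to about 100 K.
5. Acquire two carbon cross-polarization spectra that differ only in whether the microwaves are on. Calculate ε = I(on)/I(off) for the anomeric carbons at 99–105 ppm. Strong glycerol peaks do not establish that the wall is polarized.
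6. Determine the buildup time of those anomeric signals. A value of 3–5 seconds, with ε around 30, indicates well-distributed radical.

When the wall responds weakly, regrind first, particularly if buildup is slow or the solvent responds strongly. When the solvent also fails to respond, examine the radical and the microwave delivery. Commit time to the nitrogen-carbon experiments only after this test.

Support for the procedure is narrow, so treat both the grinding time and the expected gain as starting points for this mold. Fresh cells might chemically reduce some of the radical. If that is a worry, wash them well and grind cold before considering a shorter grind. To check that the chitin environments survive preparation, compare conventional spectra of ground and unground portions.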